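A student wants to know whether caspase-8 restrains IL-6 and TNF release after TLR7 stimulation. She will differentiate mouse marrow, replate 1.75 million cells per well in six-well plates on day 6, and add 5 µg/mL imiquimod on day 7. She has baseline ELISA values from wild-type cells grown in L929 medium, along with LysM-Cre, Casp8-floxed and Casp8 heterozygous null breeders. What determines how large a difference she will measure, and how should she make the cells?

A well's cytokine output sums over its surviving cells. Ignoring signaling between cells, the observed difference is the true difference multiplied by the deleted fraction, F.

Suppose a fraction d of lineages loses all functional Casp8, and their survival relative to the rest is s. Then F = ds / (ds + 1 − d).

A null allele raises d because one excision suffices. However, it may also move complete loss into early progenitors, which require caspase-8. As s approaches zero, so does F, even though escapers fill the well. Requiring two excisions may sacrifice some d for a much larger s. Blocking necroptosis through Ripk3 deletion or necrostatin-1 could also raise s, but shrinks the true cytokine difference.

She should therefore use flox/flox LysM-Cre marrow without rescue, alongside Cre-negative littermates. She should also replace the variable L929 medium with 100 ng/mL recombinant M-CSF, the empirical half of the recipe.

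The timing model remains a hypothesis, and outcomes across laboratories are inconsistent. She should first assess F by PCR and immunoblot on day 7, and check yield and LDH release.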